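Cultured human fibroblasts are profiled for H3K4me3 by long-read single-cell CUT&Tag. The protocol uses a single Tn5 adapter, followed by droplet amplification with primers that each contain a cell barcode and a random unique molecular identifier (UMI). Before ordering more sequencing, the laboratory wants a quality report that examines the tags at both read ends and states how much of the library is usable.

A report that scored identical UMIs as artifacts would understate the yield by about half. Most dual-barcode reads should match, probably because complementary adapters let a strand loop back and copy its own tag. Count these as valid, alongside unmatched and single-barcode reads. Reverse-complement one tag, call matches at an edit distance seldom reached by UMIs shuffled within cells, and correct matched copies against each other. Roughly four fifths is the expected share, but it reflects just one platform, so report the value you measure.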